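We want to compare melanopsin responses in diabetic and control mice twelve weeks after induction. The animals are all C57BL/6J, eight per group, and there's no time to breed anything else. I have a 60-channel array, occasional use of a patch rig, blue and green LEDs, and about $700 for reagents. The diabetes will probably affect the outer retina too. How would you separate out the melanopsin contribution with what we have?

I'd use the array with rod and cone signalling blocked pharmacologically, which takes outer retinal differences largely out of the comparison.

1. Dark-adapt overnight, dissect under dim red light and mount ganglion side down in oxygenated Ames at 32 to 34 °C. Interleave groups at the same time of day.
2. Record dim green flashes to assess outer retinal drive.
3. Add 50 to 100 µM L-AP4, 40 µM DNQX and 50 µM D-AP5 for 20 minutes, and confirm that fast responses disappear, even to bright flashes. Colour alone won't separate the pigments because their spectra overlap.
4. Give 10 to 20 second blue steps from about 10¹¹ to 10¹⁵ photons/cm²/s, dimmest first, allowing five minutes after bright ones. Melanopsin firing starts slowly and outlasts the light.
5. Compare threshold, latency, peak rate and persistence, treating the mouse as the replicate.

Price the L-AP4 first, as it will dominate the budget. Recirculating 20 to 25 mL per retina needs under 10 mg for all sixteen mice. Pilot on a spare animal. DNQX can spare some kainate-driven OFF signalling, though this may not show on an array. If the pilot's long steps suppress firing or trigger offset bursts, try the kainate antagonist ACET (1 µM), keeping it for both groups if it helps.

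Fix the fellow eyes for melanopsin staining if money remains, since fewer responding units could mean either cell loss or reduced sensitivity. Save the patch rig for checking whether any difference lies in photocurrent or excitability.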